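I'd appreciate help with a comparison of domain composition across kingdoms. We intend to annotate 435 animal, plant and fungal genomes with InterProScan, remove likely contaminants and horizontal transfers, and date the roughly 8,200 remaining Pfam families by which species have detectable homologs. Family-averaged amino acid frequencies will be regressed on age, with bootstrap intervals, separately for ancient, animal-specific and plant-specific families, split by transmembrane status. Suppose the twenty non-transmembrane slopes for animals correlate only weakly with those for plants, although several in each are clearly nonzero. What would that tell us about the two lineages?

A weak correlation could arise if noise swamped two similar sets of slopes. As a rough estimate, an amino acid's frequency varies among families by two percentage points. With 500 to 1,000 families per lineage and an age standard deviation of 0.3 billion years, the slope error is about 0.2 to 0.3 points per billion years. Several clearly nonzero slopes imply magnitudes of roughly 0.6 or more. If the true slopes have a spread near 0.5, noise would reduce a perfect correlation to about 0.8. Reducing it to 0.2 would require errors about twice the signal, which fits poorly with clear trends in both lineages.

Homology detection also runs out with divergence, so short, rapidly evolving families can appear too young. Pfam profiles lessen this problem without removing it. However, the same bias operates in both kingdoms and should tend to push their slopes in similar directions. It could contribute to individual slopes, but it is an unlikely source of disagreement.

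The likeliest reading is therefore that composition changes with domain age differently in animals and plants, with no single shared trend dominating their non-transmembrane domains. Twenty points leave the correlation uncertain by roughly 0.4 either way, so a modest common component remains possible, and bootstrapped animal-minus-plant slope differences will best identify the amino acids responsible. The result does not itself distinguish differences in the domains each lineage produces from differences in their retention or subsequent evolution.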